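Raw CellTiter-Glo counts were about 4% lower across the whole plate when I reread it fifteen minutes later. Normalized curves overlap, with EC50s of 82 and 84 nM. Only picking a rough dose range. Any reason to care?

No, that's normal. CellTiter-Glo signal fades slowly, and 4% in fifteen minutes is unremarkable. A uniform drop cancels on normalization, and 82 and 84 nM are effectively identical, so use the first read and carry on.

For the next plate:

- Center the range near 80 nM. Nine threefold dilutions from about 7 µM down to 1 nM should capture both plateaus.
- Let the plate reach room temperature for about 30 minutes, add reagent, shake for two minutes and read ten minutes later.
- Put vehicle and medium-only wells on every plate, so that small timing differences between plates cancel too.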